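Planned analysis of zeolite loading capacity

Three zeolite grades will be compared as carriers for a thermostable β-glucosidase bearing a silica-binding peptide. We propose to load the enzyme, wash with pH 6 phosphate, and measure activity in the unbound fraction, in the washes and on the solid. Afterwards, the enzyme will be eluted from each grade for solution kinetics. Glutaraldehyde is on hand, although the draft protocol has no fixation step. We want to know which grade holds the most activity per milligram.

The draft protocol will be followed without fixation. Crosslinker dose matters when this enzyme must remain on zeolite. In that setting, a short, cold treatment with 0.5% glutaraldehyde leaves about half removable by betaine, buffer washes conceal the weakness, and 10% is the dose to start with. Our enzyme, however, is to be recovered for kinetics, and crosslinking would obstruct that. Until elution, it only has to survive pH 6 phosphate, which the peptide does alone.

1. We will weigh 5 mg portions of each grade in triplicate and equilibrate them in 50 mM phosphate at pH 6.
2. We will assay the enzyme stock, then offer each grade a series of loads, beginning at about 20 µg and increasing until bound activity levels off. Mixing time and temperature will be the same throughout.
3. We will pellet the particles, save the unbound fraction, and wash three times with 500 µL of buffer, saving the washes too.
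4. We will assay all liquids and a measured aliquot of each solid, subtracting blanks of enzyme-free zeolite. Readings will be corrected for the fraction sampled.
5. We will calculate capacity as the plateau activity on the washed solid divided by its mass, and report the mean and spread for each grade. The sum of bound, unbound and washed-out activity will be compared with the input. Ordinary washes are the appropriate test, because retention in buffer is the property being ranked.
6. We will recover enzyme from the remaining particles with three five-minute, room-temperature rounds of 100 µL of 1 M betaine at pH 6, then exchange it into kinetics buffer.
7. We will select the grade with the highest capacity and use it, uncrosslinked, for subsequent preparations.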